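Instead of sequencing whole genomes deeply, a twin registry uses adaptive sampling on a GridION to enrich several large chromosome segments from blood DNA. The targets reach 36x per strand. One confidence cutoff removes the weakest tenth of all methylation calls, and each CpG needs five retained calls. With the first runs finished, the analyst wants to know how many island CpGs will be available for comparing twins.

**1. Why can't on-target depth supply the answer?**

Enrichment adds reads, but certain CpGs yield doubtful calls in nearly all of them. Perhaps a tenth of island sites will miss the minimum, although that estimate is uncertain for this design.

**2. What should the analyst compute instead?**

For each twin, the analyst should count targeted island CpGs that the cutoff takes from five or more calls to fewer than five, then divide by all targeted island CpGs. Other contexts and initially shallow sites get separate tallies.

**3. Are the survivors representative?**

They may not be. Losses apparently favor unmethylated sites, pushing averages upward.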